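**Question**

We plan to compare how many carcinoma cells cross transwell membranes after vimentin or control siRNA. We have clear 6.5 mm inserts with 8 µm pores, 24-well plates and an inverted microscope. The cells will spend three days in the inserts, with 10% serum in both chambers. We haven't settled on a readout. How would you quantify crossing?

**Best answer**

Start by asking whether leaving the starting point guarantees arriving where you intend to measure. Where there's a third place to end up, sampling the expected destination gives a shortfall, and its size can depend on the very condition you're varying. Chemists meet this when extracting bacterial surfactants. Nearly everything can leave the water while much less appears in the solvent, probably because proteins at the boundary trap it.

Your expected destination is the membrane's underside, and your treatment alters the cytoskeleton, which helps cells stay there. Staining that surface alone could make knockdown appear inactive or inhibitory when it is neither.

The third place here is the lower well. Cells drop into it after crossing, particularly over days in serum, and vimentin knockdown can increase their number. Lift the inserts gently, swab the tops, and stain and count the undersides. Pellet the lower medium and count viable cells. Fix each floor with 70% ethanol and count eight random fields at 100×, or the entire floor if cells are clustered. Scale to 0.33 cm² for the membrane and 1.9 cm² for the floor, then report the populations separately and summed.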